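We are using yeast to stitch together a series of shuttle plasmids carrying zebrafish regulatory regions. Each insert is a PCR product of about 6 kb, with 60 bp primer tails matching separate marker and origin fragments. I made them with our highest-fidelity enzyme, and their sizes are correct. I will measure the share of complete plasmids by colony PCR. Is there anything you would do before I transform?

Re-amplify each purified, diluted fragment with primers of about 20 bases matching its very ends. Long products can lose overlaps without visibly shifting, leaving yeast to circularize an empty backbone. Avoid your tailed primers, which would restore those overlaps. Run a water control and, if possible, a known complete construct. When that construct amplifies but your fragment does not, remake the fragment from source DNA with another polymerase, such as PrimeSTAR GXL, and check again. Tolerate lower fidelity and sequence the final plasmids. The evidence is sparse, so confirm improvement by junction PCR.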